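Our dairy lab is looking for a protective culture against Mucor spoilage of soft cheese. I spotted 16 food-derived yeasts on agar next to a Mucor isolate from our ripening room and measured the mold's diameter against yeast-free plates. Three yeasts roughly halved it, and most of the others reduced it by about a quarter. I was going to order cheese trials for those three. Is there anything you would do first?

First find out whether the mold is still alive. Your three may only delay it, while a middling yeast may kill mycelium that has already spread.

Repeat all 16 pairings in triplicate with at least two Mucor strains, because killing can be specific to a strain. Keep the yeast-free plates and add a yeast with no antagonistic activity, which might by itself explain a reduction of a quarter.

After measuring diameters, lift a same-sized plug of mycelium from a matching spot on every plate onto new agar, avoiding yeast and sporulating patches. When the yeast-free controls have regrown well, divide each plug's outgrowth by theirs and multiply by 100. Around 100 indicates recovery, and zero suggests death. Distrust a zero if yeast grows from the plug or replicates disagree.

Put first the food-safe yeasts that leave little or no regrowth in one strain and slow the other beyond the inactive control. Include your best nonlethal inhibitor as well, since only the cheese trial can show which type protects better.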